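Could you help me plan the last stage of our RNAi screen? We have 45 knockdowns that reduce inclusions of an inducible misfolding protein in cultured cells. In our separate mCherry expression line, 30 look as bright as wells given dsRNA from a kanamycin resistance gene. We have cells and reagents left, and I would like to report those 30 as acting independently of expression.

Spend your next plates on the kanamycin dsRNA itself. Foreign sequences can accidentally silence host genes, so it and your 30 hits might all reduce expression.

1. Induce it alongside untreated wells and a second, unrelated dsRNA at the same dose.
2. Repeat independently, estimating each control's brightness relative to untreated cells with a confidence interval.
3. Proceed if everything agrees well within tolerance. If both controls fall equally, retain a dose-matched baseline.
4. If yours alone falls, replace it and retest the 30 in both lines.

Meanwhile, claim only that they resemble an unvalidated control.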